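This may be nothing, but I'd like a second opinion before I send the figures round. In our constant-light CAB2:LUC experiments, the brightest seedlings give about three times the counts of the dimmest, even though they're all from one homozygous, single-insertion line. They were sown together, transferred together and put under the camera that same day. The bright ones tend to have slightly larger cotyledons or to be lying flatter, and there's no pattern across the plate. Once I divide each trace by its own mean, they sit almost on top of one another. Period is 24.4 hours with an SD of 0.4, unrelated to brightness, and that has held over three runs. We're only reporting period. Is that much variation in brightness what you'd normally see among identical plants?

Yes, a threefold range is normal among genetically identical seedlings. CAB2:LUC signal comes mostly from the cotyledons, so the counts depend on how much tissue there is and how squarely it faces the camera, just as you've noticed. Small differences in luciferin uptake add to the spread. These things scale the signal without changing its timing.

Your own observations already cover what I would have checked:

1. The traces overlay once divided by their means, so bright and dim plants share the same phase, waveform and relative amplitude.
2. Period is unrelated to brightness, so the dim plants aren't biasing your estimate.
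3. There is no pattern across the plate, which argues against uneven lighting or detection.
4. A period of 24.4 hours with an SD of 0.4 is tight, and it has held over three runs.

I'd send the figures round as they are, with both the bright and dim seedlings included. If you show traces, use the normalised ones, and give the number of seedlings, the number of runs and the fitting window in the legend. A sentence such as "Each trace was normalised to its own mean, and period was unrelated to mean luminescence" should answer anyone who wonders the same thing.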